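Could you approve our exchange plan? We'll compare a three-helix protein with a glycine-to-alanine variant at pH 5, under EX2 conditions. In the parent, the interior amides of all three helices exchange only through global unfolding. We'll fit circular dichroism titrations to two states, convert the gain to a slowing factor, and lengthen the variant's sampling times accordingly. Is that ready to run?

You are imposing a structure on the fit, and whatever it omits could leak into the answer. Fitted isotope constants in microbial cultures can drift that way, probably by soaking up oxygen exchange that the model misses.

For a helical protein, the leak requires a segment that melts separately. Stabilizing such a helix can make a two-state fit greatly overstate the global gain, probably through merged transitions, so that core amides barely slow while nearby ones respond more.

But all your helices open together, leaving no separate transition to be mistaken for the global one. Go ahead: multiply the parent's sampling times by exp(ΔΔG/RT), about five for 1 kcal/mol at room temperature, and compare the core rates as planned.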